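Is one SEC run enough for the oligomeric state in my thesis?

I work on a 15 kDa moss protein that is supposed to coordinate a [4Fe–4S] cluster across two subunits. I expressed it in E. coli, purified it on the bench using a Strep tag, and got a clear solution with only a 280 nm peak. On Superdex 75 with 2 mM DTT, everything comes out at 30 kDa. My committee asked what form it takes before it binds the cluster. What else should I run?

Strip it with a strong chelator, then size it again. Use 100 mM dipicolinic acid in 25 mM MOPS (pH 7.0) and leave it overnight at room temperature. A few minutes with EDTA is not a safe shortcut.

The reason is that an intersubunit cysteine site can grab other metals during growth or purification. Zinc would give you no color, tolerate your DTT, and could hold the whole batch at 30 kDa even if the empty protein is 15 kDa. Repeating your current run would never expose that.

Once you have treated protein, work through these steps.

1. Run it back to back with untreated protein on your calibrated Superdex, using equal loads and degassed buffer with reductant. Dropping to 15 kDa is the sign of a metal bridge.

2. Swap the bridging Cys residues for Ala, and make sure by CD or NMR that the protein still folds. Getting monomer whether or not you chelate ties the bridge to those residues. If you have a second cluster site, knock it out separately to see whether the bridging one works alone.

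3. Get rid of the dipicolinic acid and put the cluster in. Give the monomer 5 mM DTT plus as much as a twelvefold excess of ferric chloride and sodium sulfide, anaerobically overnight, and desalt. Cluster-driven pairing produces a colored dimer peak, usually with unloaded monomer left over. The mutant should not shift.

4. Quantify iron and acid-labile sulfide quickly, since the cluster may last only hours even without air. Assuming only the dimer holds cluster, take bulk iron per two subunits and divide by four times the fraction of protein that is dimeric. That gives clusters per dimer, from which you subtract any nonbridging ones.

If it all fits, tell your committee that it is a monomer in vitro that dimerizes on cluster binding, and use stripped material for transfer assays. If neither mutation nor proven metal removal splits it, you probably have a real dimer, which is common. Direct evidence for the stray metal explanation is thin, so get ICP-MS on both stripped and original samples.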